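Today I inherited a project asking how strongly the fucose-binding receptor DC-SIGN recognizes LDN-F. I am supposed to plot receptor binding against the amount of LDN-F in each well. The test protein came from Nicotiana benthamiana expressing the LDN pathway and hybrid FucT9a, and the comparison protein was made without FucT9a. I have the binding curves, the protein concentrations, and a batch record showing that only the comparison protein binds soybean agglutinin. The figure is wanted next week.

A quick plot would overstate the LDN-F dose and might credit it with binding caused by another glycan. The negative lectin result cannot tell masked GalNAc from absent GalNAc, and FucT9a can produce plenty of fucosylated terminal GlcNAc, which a fucose receptor might also recognize. Our comparison protein lacks both motifs, so it cannot separate their effects.

Composition therefore comes first. I will blot both proteins for LDN-F, then examine their PNGase A-released, anthranilic acid-labeled glycans by negative-mode mass spectrometry. I need readings before and after a combined β-N-acetylglucosaminidase and β-N-acetylhexosaminidase digest, which should fully trim the comparison sample. For cores carrying xylose and fucose, I will count m/z 1860 as single LDN-F and 1657 as fucosylated GlcNAc, dividing each by all glycan signal after digestion.

Those shares will be rough, and they cannot apportion receptor binding. For that I want a batch made with FucTD or FucTE, which should carry mostly LDN-F without the side product. I will verify it too, since the evidence covers just one carrier. Meanwhile, my axis will show protein concentration.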